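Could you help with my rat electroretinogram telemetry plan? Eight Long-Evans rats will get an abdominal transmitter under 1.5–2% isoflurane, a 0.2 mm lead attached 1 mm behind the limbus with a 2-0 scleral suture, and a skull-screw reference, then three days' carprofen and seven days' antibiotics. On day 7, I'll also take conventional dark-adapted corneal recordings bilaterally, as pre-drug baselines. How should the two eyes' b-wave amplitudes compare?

The dark-adapted b-wave comes mainly from rod bipolar cells driven by rods. Its size depends on an attached, well-perfused retina, clear optics and an intact globe. Two healthy eyes recorded together normally agree to within roughly 10–20%, and a fine lead secured superficially need not change that.

The question is whether this stitch can stay superficial. A 2-0 suture is about 0.3 mm thick, which is thicker than your lead, and its needle is wider still. Rat sclera is only around 0.1 mm thick, on a globe about 6 mm across. There is no room for a partial-thickness pass, so the needle will very probably perforate or tear the wall. At 1 mm behind the limbus, it would enter around the peripheral retina and choroid, close to the ciliary body. Likely consequences include leakage with low pressure, bleeding, retinal detachment, inflammation and injury to the rat's large lens. Carprofen and antibiotics will not repair that damage within a week, and only one eye suffers it, whereas anaesthesia and systemic drugs affect both.

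As written, I would expect the implanted eye's b-wave to be smaller than its fellow's on day 7, with wide variation among rats and possibly very little response in the worst eyes. The size of the loss cannot be predicted, but these would not be sound pre-drug baselines, because further deterioration or recovery could look like a drug effect.

Check first whether 2-0 is a transcription error. For the eye, use roughly 9-0 or 10-0 monofilament on a spatulated ophthalmic needle, placed superficially under a microscope, and leave slack in the lead. Pilot this in two or three rats, with bilateral recordings before surgery and on day 7, plus pressure measurements and a fundus examination. Implant the rest once the ratio between the eyes stays near its preoperative value.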